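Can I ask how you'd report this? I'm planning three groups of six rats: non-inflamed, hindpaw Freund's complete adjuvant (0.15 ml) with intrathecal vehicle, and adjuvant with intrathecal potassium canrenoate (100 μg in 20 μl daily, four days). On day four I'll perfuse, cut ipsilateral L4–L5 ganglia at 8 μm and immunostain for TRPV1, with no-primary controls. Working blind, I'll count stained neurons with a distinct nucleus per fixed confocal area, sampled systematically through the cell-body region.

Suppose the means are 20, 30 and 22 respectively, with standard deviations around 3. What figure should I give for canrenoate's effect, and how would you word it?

I'd give it as 8 fewer TRPV1-positive neurons per field, a 27% reduction relative to adjuvant plus vehicle. For the wording, I'd use: "Intrathecal canrenoate reduced TRPV1-immunoreactive neurons in ipsilateral L4–L5 ganglia from 30 ± 3 to 22 ± 3 per field (mean ± SD, six rats per group), compared with 20 ± 3 in non-inflamed rats, reducing the inflammation-associated increase by about 80%."

Adjuvant adds 10 neurons per field and canrenoate takes away 8 of those, which is where the 80% comes from. With the rat as the unit, the standard error of the difference is about 1.7, so the 95% confidence interval is roughly 4 to 12 neurons. That's a clear effect, though the 80% is imprecise, so I'd lead with the absolute difference and its interval.

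Since you're counting per area, I do ask myself whether the treated fields could simply contain fewer neurons. But they'd need about a quarter fewer to explain this. Four days of paw inflammation or canrenoate gives no reason to expect neuronal loss on that scale, and cell loss couldn't produce the rise with adjuvant. Packing does vary between fields, but you're sampling the cell-body region systematically and blind in every group, so that adds scatter, which is already in your standard deviations, without favoring one treatment. I'd be comfortable using the sentence as written, with your field area specified.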